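# Comparing activity phase in constant light in flies lacking CRY and PDF signaling

In Drosophila *cry* mutants, losing PDF signaling makes activity phase in constant light depend on intensity. From 30 to 1,000 lux, the peak moves about five hours earlier in *pdfr; cry* flies and shifts about half a day in *cry Pdf* flies, mostly by 300 lux. Single *cry* mutants move less than an hour, so steady controls give no warning.

A comparison at one intensity can therefore mislead. In dim light, expect double mutants to peak roughly six hours after controls. Bright light nearly erases that delay in *pdfr; cry* flies and can turn it into a similarly large apparent advance in *cry Pdf* flies. Unmatched genetic backgrounds may contribute to this reversal.

An activity shift does not establish a clock shift. Light might instead directly suppress or boost activity and move the fitted peak, though this masking explanation has not been shown. Even under light-dark cycles, PER in key evening neurons of *pdfr; cry* flies cycles weakly and stays mainly nuclear.

A workable design uses about 30 young males per genotype and intensity at 25°C. Run groups side by side with background-matched *cry* controls. Measure lux and irradiance at the tubes. Entrain for five or six days in 12:12 light-dark, then record nine days of constant light. Take each fly's acrophase, the peak of a fitted cosine, on day two, since double-mutant rhythms tend to fade after four or five cycles. Use circular means, and wrap mutant-minus-control differences as ((difference + 12) mod 24) − 12. Direction is ambiguous near twelve hours.

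Report rhythmicity and period over days three to nine. At 300 lux, expect over half of double mutants to score arrhythmic and the rest to have periods about two hours shorter than controls.

To check your stocks, compare genotypes at 30 and 1,000 lux:

- If individual peaks do not cluster, assign no group phase.
- If the genotype difference changes, add intermediate intensities and report each.
- If it holds, report its direction for that range.
- If you cannot run both, name your intensity, as in "activity peaked later at 30 lux."

This dependence is known in young males at 25°C over about 30–1,000 lux. It is not established for females, other spectra or other temperatures. One intensity is adequate for phase in *cry* single mutants in this range, or for a claim restricted to that lighting.

For a claim about the clock, first measure PER amplitude and nuclear versus cytoplasmic localization across the cycle in pacemaker neurons. Otherwise, report a difference in activity timing at the intensities you measured.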